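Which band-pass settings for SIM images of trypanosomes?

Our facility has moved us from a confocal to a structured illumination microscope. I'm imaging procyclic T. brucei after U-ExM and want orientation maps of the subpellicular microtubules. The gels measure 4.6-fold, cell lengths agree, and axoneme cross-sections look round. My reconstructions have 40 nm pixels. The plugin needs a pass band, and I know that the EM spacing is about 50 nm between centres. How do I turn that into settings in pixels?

The standard calculation is 50 × 4.6 = 230 nm, with a small margin on either side, and it would probably filter out your microtubules. After U-ExM this corset has a period of around 300 nm, or an apparent sixfold expansion, even though gel size, cell length and round axonemes indicate something near 4.7-fold. Different structures seem to swell by different amounts. That spacing is in the specimen, so changing microscopes won't remove the discrepancy.

Find the band first, and narrow the filter afterwards:

1. Crop about ten areas close to the coverslip where the corset is parallel to the focal plane. Skip tight bundles such as the microtubule quartet.
2. Average the slices containing that layer, keeping the far side of the cell out.
3. Take a 2D FFT and search perpendicular to the stripes over 0.8–2 times the predicted period. For you, that is 184–460 nm, or 4.6–11.5 pixels. This wide search matters more than any other setting.
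4. Log both edges of the strongest band in each crop. Period is 1/frequency.
5. Run an inverse FFT of that band, and another of everything else. You want the real stripes in the former and little trace of them in the latter. Check that they follow the cell, since SIM can create stripes of its own.
6. Centre the plugin's band on your mean and cover the scatter among crops. Expect something like 240–380 nm, which is 6–9.5 pixels.
7. Report your period divided by 50 nm together with the gel's 4.6. Dividing by 4.6 won't reliably give native distances.

The 300 nm figure has limited support, from a single protocol, so trust your crops if they differ. EM shrinkage might account for some of the sixfold ratio, but it wouldn't move the peak in your images. Keep fixation and mounting constant too. Sticking live cells to glass flattens them, and concentrated sucrose shrinks gels by about a tenth.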